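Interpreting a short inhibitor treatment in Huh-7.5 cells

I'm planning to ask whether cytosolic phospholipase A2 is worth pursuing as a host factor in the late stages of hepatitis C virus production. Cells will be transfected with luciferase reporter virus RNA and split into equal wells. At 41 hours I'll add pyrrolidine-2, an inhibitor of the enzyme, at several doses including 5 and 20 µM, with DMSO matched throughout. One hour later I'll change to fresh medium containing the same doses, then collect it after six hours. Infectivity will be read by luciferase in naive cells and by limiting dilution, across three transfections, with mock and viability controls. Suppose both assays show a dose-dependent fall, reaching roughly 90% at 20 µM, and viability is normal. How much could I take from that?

Let's put the clocks side by side. We treat for seven hours in total, and the medium change discards virus released earlier, so we are measuring six hours of fresh output from cells already full of viral RNA.

Could the compound be hitting the viral protease or polymerase, given that some of their inhibitors also contain a pyrrolidine ring? That ring is common in unrelated drugs and predicts little about binding. The timing is also unfavourable. If we take a rough RNA half-life of ten hours or more, even an immediate, complete stop in synthesis leaves about 60% at harvest, and more on average during collection. Losing 90% through depletion would need a half-life of around two hours or less. Reading luciferase or viral RNA in the producer cells would confirm that the pool is intact.

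Next, we carry some drug onto the naive cells. That could matter for a neat inoculum, but limiting dilution is decided in the most dilute wells. At roughly a hundredfold to a thousandfold dilution, 20 µM becomes 200 to 20 nM, far below the dose giving the full effect. Agreement between the two assays therefore makes carryover an unlikely explanation.

Finally, 20 µM is well above what inhibits the purified enzyme. Serum binding and partitioning into membranes can account for much of such a gap, but they leave room for another cellular target. That limits how firmly we can name the enzyme, without undermining the drop itself.

We can conclude that the compound reduces infectious virus production, most likely at a late step, and that cytosolic phospholipase A2 is worth pursuing. We cannot yet distinguish assembly, release and infectivity per particle. Measuring core and infectivity inside and outside the cells would separate those, while knockdown, an unrelated inhibitor or arachidonic acid rescue would test the target.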